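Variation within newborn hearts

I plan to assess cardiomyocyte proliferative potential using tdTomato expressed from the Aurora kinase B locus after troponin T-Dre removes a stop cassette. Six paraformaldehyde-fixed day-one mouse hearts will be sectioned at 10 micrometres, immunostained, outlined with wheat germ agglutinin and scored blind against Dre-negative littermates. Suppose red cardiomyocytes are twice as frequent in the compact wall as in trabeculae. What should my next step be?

Troponin T-Dre restricts the reporter to cardiomyocytes, and the Aurora kinase B locus switches it on in cycling cells. Because tdTomato is stable, red cells on day one largely reflect activity around birth and in late fetal life.

Aurora B is also expressed in cells that replicate their DNA or become binucleate without dividing, so could those create the difference? They would have to make up about half the red cells in the compact wall, with almost none in trabeculae, to explain it entirely. On day one, the great majority of mouse cardiomyocytes are still mononucleate and diploid, and the main wave of binucleation comes over the following week. That would matter considerably in older pups, but it is unlikely to produce a twofold difference here. The direction also fits normal development, in which compact myocardium keeps proliferating while trabecular cells withdraw from the cycle earlier.

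I would therefore read the result as greater proliferative potential in the compact wall. Your next step is to quantify and map that difference. Express red cells as a fraction of all outlined cardiomyocytes in each region, using several matched section levels per heart and the Dre-negative littermates to set the threshold. Compare the regions as paired values with six hearts as your sample size, and report the ratio with its confidence interval. Then divide the wall into outer, middle and inner layers to see whether labelling falls gradually towards the lumen.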